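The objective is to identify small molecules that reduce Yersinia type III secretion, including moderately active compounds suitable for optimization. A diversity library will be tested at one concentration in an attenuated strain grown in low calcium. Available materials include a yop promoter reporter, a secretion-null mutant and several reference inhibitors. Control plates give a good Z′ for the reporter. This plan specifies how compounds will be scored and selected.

The primary endpoint will be secreted protein, measured for every library member. Promoter activity will not determine selection, because it falls through feedback that apparently requires a block of around 70% or more. Compounds inhibiting by 30–50% can leave it unchanged, and neither relaxed thresholds nor qPCR is likely to retrieve them. The existing Z′ establishes only that complete inhibition is detectable.

Cultures expressing YopM–β-lactamase will receive about 50 µM compound for two hours at 37 °C. Cleared supernatant (10 µl) will be combined with 500 µg/ml nitrocefin (10 µl) and read at 490 nm after 30 minutes. Allowing for cell density, each absorbance will be scored as 1 − (A_compound − A_null)/(A_vehicle − A_null).

Replicate variability will set the cutoff, with about 30% inhibition as the detection target. Repeatable hits will advance even with normal promoter activity, subject to toxicity and β-lactamase counterscreens and gels of native effectors and translocators.

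Because few compounds underpin the feedback threshold, the reporter's miss rate is unknown. Both readouts will first be calibrated against gels using titrated reference inhibitors, including a partial one.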